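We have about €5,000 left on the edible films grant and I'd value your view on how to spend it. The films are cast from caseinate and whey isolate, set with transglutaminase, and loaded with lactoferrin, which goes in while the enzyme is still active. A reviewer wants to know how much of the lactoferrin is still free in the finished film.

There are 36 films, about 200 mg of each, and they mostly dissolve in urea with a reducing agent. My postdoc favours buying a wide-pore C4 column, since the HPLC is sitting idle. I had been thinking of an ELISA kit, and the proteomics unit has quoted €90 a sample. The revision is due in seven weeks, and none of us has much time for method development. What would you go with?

I'd spend it on quantitative Western blots. On reducing SDS-PAGE, free lactoferrin runs near 80 kDa while cross-linked forms run higher, and the antibody distinguishes it from casein oligomers of similar size.

ELISA can detect both free and linked lactoferrin, routine proteomics loses the distinction on digestion, and a C4 method would take development to resolve it from the polymers.

- Extract about 10 mg of film per mL in 8 M urea, 2% SDS and 50 mM DTT at room temperature, then spin. Re-extract a few pellets to check completeness.
- Cast controls with inactivated enzyme, as your 100% free reference, and without lactoferrin, since whey isolate contains some. Spike the latter to check recovery.
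- Use a polyclonal against bovine lactoferrin, ideally with fluorescent detection. Block with fish gelatin, as milk contains lactoferrin.
- Run duplicate extracts with your own lactoferrin as standards on every blot, starting around 5 to 100 ng, and dilute into the linear range.

Allow roughly €1,500 to €2,000, two weeks for ordering and a pilot, and two for the films. If the antibody disappoints, ask the proteomics unit to quantify lactoferrin in 80 kDa gel slices from key films. If the reviewer means releasable lactoferrin, soak films in buffer and blot that too.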